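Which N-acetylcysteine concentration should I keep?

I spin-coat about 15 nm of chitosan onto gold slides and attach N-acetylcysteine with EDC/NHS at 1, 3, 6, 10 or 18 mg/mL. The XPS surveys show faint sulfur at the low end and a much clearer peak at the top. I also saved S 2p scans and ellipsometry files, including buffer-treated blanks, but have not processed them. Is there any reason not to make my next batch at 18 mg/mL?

Choose only among concentrations that leave the film as thick as your buffer blanks, and compare sulfur afterward. Your chitosan is merely adsorbed. Surplus N-acetylcysteine can apparently push it off and attach to the metal, so that clearer peak could mark a partly stripped slide.

Process the ellipsometry first, then requantify the surveys with Au 4f included. A thinner layer with more gold showing means detachment. Next, fit S 2p and drop anything with gold thiolate near 162 eV. Drop thinned samples even if they lack that component, because damage starts before it becomes visible.

For the survivors, multiply total sulfur by the fraction of S 2p area near 164 eV, which represents thiol or disulfide. Keep the lowest concentration where this stops climbing. Subtracting thiolate will not rescue a damaged slide, as the rest may not be grafted either.

Displacement is an inference rather than something directly seen. Check that your complete mixtures are near pH 6.5, since acid also removes chitosan, and retest the chosen coating after soaking it under working conditions.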